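A procedure aimed at an entire population usually misses some members, and overlooking them distorts that population's apparent role.

Antibodies can clear almost all neutrophils from mouse blood while an oxidation-sensitive implant dissolves nearly on schedule. Blocking oxidant production by these and related cells halts breakdown, so the few still arriving may be sufficient.

Similarly, small tracer injections meant to mark all cortical neurons projecting to lower brain regions leave the earliest-born group unlabelled. Assigning every unmarked neuron to another class can then invert the inferred order of birth.

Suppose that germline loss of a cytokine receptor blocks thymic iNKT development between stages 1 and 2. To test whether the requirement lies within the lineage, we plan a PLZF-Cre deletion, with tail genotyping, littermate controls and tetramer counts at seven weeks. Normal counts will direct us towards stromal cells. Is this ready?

Coverage is again unmeasured, and whatever escapes can preserve function. Leftover receptor would resemble the leftover neutrophils, and the earliest iNKT stages the neurons the tracer misses. Normal counts could send us to the stroma mistakenly.

A pilot must come first. With Il2rb, PLZF-Cre spares iNKT development, probably because excision is late and partial and protein lingers. Another allele may behave differently. Measure deletion at stages 0 to 3 and, since a deleted cell may still function, stain the receptor against stage-matched controls. Treat the cross as a fair test only if most cells lack the protein before the transition from stage 1.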